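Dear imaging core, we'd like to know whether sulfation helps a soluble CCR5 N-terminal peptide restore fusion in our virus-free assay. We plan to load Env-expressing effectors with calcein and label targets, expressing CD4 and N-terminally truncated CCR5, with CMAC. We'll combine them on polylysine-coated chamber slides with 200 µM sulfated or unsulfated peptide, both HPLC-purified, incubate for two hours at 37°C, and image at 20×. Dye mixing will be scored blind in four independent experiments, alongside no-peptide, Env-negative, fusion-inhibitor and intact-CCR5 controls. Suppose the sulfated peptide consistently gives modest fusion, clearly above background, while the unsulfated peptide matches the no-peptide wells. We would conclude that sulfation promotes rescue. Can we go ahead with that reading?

The proposed mechanism gives us a useful starting point. Sulfated tyrosines in the CCR5 N terminus help bind CD4-engaged gp120, while the rest of the receptor provides a separate contact. A soluble peptide could supply the missing interaction, and because it is no longer tethered, modest rescue at a high concentration is plausible.

Could we be scoring something other than fusion? Overlapping cells can look double-labelled at 20×, and calcein can leak. However, both dyes report cytoplasmic contents, CMAC is largely retained after reacting with thiols, and released calcein does not readily enter intact cells. Lipid exchange alone would therefore not give this signal. The Env-negative and fusion-inhibitor wells estimate the background from overlap and nonspecific transfer, while the no-peptide wells reveal residual activity of the truncated receptor.

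Polylysine could bind the more negatively charged sulfated peptide, but a thin coating is unlikely to deplete a 200 µM solution appreciably, and depletion would work against the observed rescue. Loss of acid-sensitive sulfate during purification would also tend to shrink the difference. A contaminant that promotes fusion is conceivable, but HPLC purification of both peptides makes it a weak explanation.

We might also ask whether sulfate acts through a specific binding pocket or partly through added charge. This comparison cannot separate those mechanisms, but your conclusion does not require it to. Likewise, an inactive unsulfated peptide at one concentration does not prove that sulfation is absolutely required, but you are claiming only that it promotes rescue. The intact-CCR5 wells provide a scale for that effect.

With the controls behaving as expected, I am fairly confident that the risk of a misleading result is low. We can go ahead as planned and read that outcome as evidence that sulfation promotes rescue under these assay conditions.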